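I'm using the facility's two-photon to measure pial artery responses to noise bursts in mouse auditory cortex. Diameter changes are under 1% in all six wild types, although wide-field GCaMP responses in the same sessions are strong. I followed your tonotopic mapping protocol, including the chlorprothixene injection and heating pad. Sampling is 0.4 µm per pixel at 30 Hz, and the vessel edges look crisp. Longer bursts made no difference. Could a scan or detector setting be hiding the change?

The chlorprothixene is a likelier culprit than your settings. It can nearly abolish dilation, even with longer bursts, while wide-field calcium looks normal, possibly by blocking alpha-1 receptors on the vessels. That protocol suits mapping, but not vascular measurements. The effect varies between labs, so compare the same arteries with and without it.

Map on one day, then image several days later without it, ideally awake after habituation. Failing that, ask your vet about 1% isoflurane alone, or pilot medetomidine. At 1%, dilation usually survives but peaks later, so widen your analysis window. Choose arterial branches feeding the responsive area, include penetrating arterioles, and average 10 to 20 trials spaced 30 seconds apart.

Your sampling is ample, provided the lumen isn't saturated and you fit edges with subpixel precision. As a quick check, give 5% CO2 for a minute or two. Clear dilation validates the measurement without clearing the sedative, whereas little change suggests lost tone.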